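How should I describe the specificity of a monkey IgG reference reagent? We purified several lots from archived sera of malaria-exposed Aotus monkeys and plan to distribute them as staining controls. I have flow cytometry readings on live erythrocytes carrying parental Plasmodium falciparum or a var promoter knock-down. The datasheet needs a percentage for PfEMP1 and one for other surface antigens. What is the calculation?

Get a better baseline before printing either number. Knock-down cells seem to keep some PfEMP1, so dividing their signal by the parental signal could roughly double your "other antigens" entry.

Borrow a matched SBP1 knockout, which fails to traffic PfEMP1 to the surface, if you can. Otherwise, give intact knock-down trophozoites 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, then add inhibitor and wash. Keep the concentration low, because that provides the selectivity. PfEMP1 is usually lost, while RIFINs reportedly persist, although 1 mg/mL cuts them too.

Stain these cells beside stage-matched, mock-treated parental cells, and subtract uninfected-cell and naive Aotus IgG backgrounds. **The other-antigen percentage is 100 × baseline/parental, and the balance is PfEMP1.** Your original comparison provides a conservative PfEMP1 figure.

Validation is sparse, so test your lots for a plateau at 0, 5 and 10 µg/mL, and verify by Western blot that RIFIN and STEVOR remain. Avoid the trypsin route if your line expresses resistant PfEMP1, as some VAR2CSA lines do.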